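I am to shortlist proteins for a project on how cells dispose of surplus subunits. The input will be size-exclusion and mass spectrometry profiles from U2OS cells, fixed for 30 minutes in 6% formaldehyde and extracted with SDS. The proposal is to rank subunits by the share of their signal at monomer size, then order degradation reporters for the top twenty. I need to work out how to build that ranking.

Before ranking anything, I must restrict the list to complexes that demonstrably survive this preparation. Otherwise 28S mitoribosomal proteins and most Complex I proteins will crowd the top. They elute as monomers from U2OS cells fixed and extracted this way, which is no evidence that the cell holds surplus copies. We could spend the whole reporter budget on them.

I will group proteins by complex and look for a shared high-mass peak. Where one exists, as expected for exocyst or prefoldin, a member with an extra monomer peak is worth following up. Where nearly every member is monomeric, I will leave assembly unscored. I won't discard mitochondria wholesale, because MICOS remains together.

For doubtful candidates, I will request blots of fixed and unfixed SDS lysates, keeping the crosslinks, and require an upward shift. Any 28S candidates must come from native extraction and size exclusion, which preserve that particle. Native work on Complex I also needs mild detergent.

I will choose the twenty only from complexes that we can recover assembled.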